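Reading quickly, I'd have taken two RNA bands to mean two transcription starts. But when polymerase is halted by withholding a nucleotide, some can run on to the next stop, mimicking RNA begun farther upstream. It takes evidence about the RNA's first nucleotide to tell them apart. So matching lengths needn't mean matching ends.

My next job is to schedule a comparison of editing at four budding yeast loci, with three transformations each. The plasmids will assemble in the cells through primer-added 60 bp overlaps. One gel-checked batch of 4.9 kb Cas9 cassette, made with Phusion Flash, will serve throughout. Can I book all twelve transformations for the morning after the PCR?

I too would be inferring ends from length. My cassette corresponds to the ambiguous RNA band, since losing an overlap would barely move it. Such losses probably occur in long amplicons and can hurt assembly more than mutations do. Every replicate would share the defect, making all four loci look reproducibly poor.

I'll reserve two days first. I'll re-amplify each purified, diluted fragment with 20-nucleotide primers at its very tips, beside water and an assembled plasmid. Any fragment that fails while the plasmid works gets remade with PrimeSTAR GXL, lower fidelity notwithstanding. The transformations can start when the replacement passes.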